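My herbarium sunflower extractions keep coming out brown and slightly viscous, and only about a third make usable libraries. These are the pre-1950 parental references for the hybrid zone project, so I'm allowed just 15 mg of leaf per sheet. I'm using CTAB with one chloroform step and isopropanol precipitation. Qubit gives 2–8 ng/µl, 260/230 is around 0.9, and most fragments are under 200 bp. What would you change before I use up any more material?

I'd replace the isopropanol precipitation with a silica cleanup designed for short fragments. The colour, viscosity and low 260/230 suggest that oxidised phenolics and polysaccharides are precipitating with the DNA and inhibiting the library enzymes. Your yields and fragment sizes are workable for this age.

Start with the extracts you already have. Clean a few failures on MinElute or similar columns, wash twice, and elute in 20 to 25 µl. To confirm inhibition, spike some extract into a working qPCR, neat and diluted tenfold. A delay that disappears on dilution points to inhibitors. If clean extracts still fail, suspect DNA damage or losses during library preparation.

For new extractions, practise on expendable old sunflower material, then use 5 to 7 mg per sheet so you have a second attempt. Add 2% PVP and fresh reducing agent to the CTAB, keep NaCl at 1.4 M or above, and do two chloroform extractions before binding. A cold sorbitol prewash helps with viscosity, but check that it doesn't cost you short DNA. If extracts stay brown, try the PTB and DTT lysis used for ancient plant DNA.

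For libraries, skip shearing, use about 1.8x beads, dilute adapters for low inputs, and amplify with a uracil-tolerant polymerase. Stubborn or irreplaceable samples are best sent through a single-stranded preparation, which recovers nicked molecules.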